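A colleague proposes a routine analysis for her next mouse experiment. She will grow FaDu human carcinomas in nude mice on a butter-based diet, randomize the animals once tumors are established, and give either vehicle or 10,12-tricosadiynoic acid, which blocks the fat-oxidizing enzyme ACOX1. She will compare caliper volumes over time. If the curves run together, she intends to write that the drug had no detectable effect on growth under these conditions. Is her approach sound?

The dietary fat is butter, and that settles the review. With the same tumor and inhibitor in nude mice fed fish oil, calipers miss a response: treated tumors show fewer non-necrotic cancer cells in sections despite measuring about the same as controls. An experiment on that diet needs cancer cell counts as well as size. On the butter-based diet, this disagreement does not appear, and neither sections nor calipers detect a response. Whatever produces the mismatch on fish oil, she can use her ordinary procedure.

1. Randomize the mice so that starting tumor volumes are balanced. Otherwise, a head start in one group could be mistaken for a treatment effect.
2. Give drug and vehicle on the same schedule and for the same duration, keeping both groups on the stated feed.
3. Have one person, unaware of assignments, measure the longest diameter and the perpendicular width at each session. This keeps technique consistent and limits bias.
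4. Calculate volume with a single formula throughout, such as length × width² / 2.
5. Apply the approved humane size limits to those readings, and record any early removals with their reasons.
6. Compare growth using an analysis that accounts for repeated measurements of each mouse, such as a mixed model of log volume. Give the estimated treatment effect with its confidence interval, so that readers can see how large an effect the data exclude.
7. Name the diet, dose and treatment period in the conclusion.

Her proposed sentence fits that analysis, since it claims only an absence of detectable growth inhibition under her conditions. The plan is approved as written, with caliper volume as the endpoint and no added tissue work.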